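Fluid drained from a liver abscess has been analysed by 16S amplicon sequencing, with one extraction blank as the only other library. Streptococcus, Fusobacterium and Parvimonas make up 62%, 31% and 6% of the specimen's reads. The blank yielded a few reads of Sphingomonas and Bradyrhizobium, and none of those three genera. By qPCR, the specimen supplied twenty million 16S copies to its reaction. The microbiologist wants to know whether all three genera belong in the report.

Start with how molecules reach a tube. If reagents supply a contaminant at an average of m copies per reaction, random pipetting leaves a blank without it with probability exp(−m). At m = 1, that is about 37%. A blank therefore misses many scarce contaminants.

Next, k stray copies among N total templates yield a read fraction of roughly k/N, ignoring amplification bias. When N is small, this fraction can resemble a real finding. One then needs a reference inside the sample, namely a contaminant that consistently dominates blanks split before PCR, or else replicate PCRs.

Here N is twenty million. Even five stray copies would contribute only 5/20,000,000, or 0.000025% of reads. Conversely, the smallest of the three genera represents about 0.06 × 20,000,000 = 1.2 million templates. Ordinary amplification bias cannot bridge that gap, and a reagent contaminant so plentiful would have swamped the blank.

The ordinary reading therefore holds. All three genera are abundant in the specimen and absent from its control, so report them, with no extra cutoff or replicate reactions.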